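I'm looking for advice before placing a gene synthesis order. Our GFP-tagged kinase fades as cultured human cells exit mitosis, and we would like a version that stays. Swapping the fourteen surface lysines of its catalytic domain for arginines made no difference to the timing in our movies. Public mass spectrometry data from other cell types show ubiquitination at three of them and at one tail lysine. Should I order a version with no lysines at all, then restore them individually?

I would spend the order on five lightly changed constructs: each of the four reported sites as a separate arginine mutant, plus the four combined. Modification in another cell type is a reasonable lead.

Your fourteen-site version may already contain the change you want. Piling substitutions into a fold can conceal the stabilization that one gives by itself, and restoring lysines to a lysine-free background risks the same problem. The mechanism and prevalence are unsettled, so comparing the singles with your existing mutant is the real test.

Film them beside wild type under equal induction. First measure fluorescence before destruction starts. If a variant is already scarce, give its fading little weight. Adequate starting levels do not rule out concealment, however. Then align cells at anaphase and score how many stay fluorescent in each independent clone.

Should the combined mutant survive, separate its leading candidate from the other three and test both versions. Confirm normal localization too. You would need biochemical evidence from these cells before calling any residue the ubiquitin acceptor.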